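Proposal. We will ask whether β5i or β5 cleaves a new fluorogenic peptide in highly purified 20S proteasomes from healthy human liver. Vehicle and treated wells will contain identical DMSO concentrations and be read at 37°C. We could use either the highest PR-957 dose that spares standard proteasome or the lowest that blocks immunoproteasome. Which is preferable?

Review. Solvent effects are the usual objection to unequal doses, but your matched DMSO removes that concern.

What matters is that you will interpret a failure to respond. When a test is only just strong enough for its best target, poorer targets fall among the negatives. Thus an antibody validated on donor immune cells can miss its receptor variant on engineered lines, probably because receptor is scarcer there.

Your poorer target is the liver's β1–β2–β5i intermediate. Under the second option it could keep cleaving, and you would credit β5 with work done by β5i.

Take the first option. This intermediate needs more PR-957 than other β5i subtypes, although the evidence is narrow and your substrate is untested. Locate the dose by titrating from 10 nM to 10 µM with Suc-LLVY-AMC, keeping enzyme and pre-incubation constant. Include purified β1–β2–β5i to verify full blockade, then confirm the window with your peptide. If you cannot obtain that reference, report the inhibited share as a lower bound, and test whether immunodepleting β5i reduces the resistant cleavage before attributing it to β5.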